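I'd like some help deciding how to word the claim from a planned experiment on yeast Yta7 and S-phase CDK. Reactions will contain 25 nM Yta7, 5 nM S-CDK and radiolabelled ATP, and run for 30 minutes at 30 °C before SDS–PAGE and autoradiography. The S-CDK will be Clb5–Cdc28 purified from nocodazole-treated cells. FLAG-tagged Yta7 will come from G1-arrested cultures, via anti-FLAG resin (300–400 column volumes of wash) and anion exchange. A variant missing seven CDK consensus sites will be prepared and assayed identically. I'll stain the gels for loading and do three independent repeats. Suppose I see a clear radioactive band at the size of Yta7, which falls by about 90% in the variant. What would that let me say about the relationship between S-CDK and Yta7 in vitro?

Let's follow the labelled phosphate. It leaves ATP, passes through a kinase and lands on a protein. Yta7's own ATPase will release some as free phosphate, but that runs away on the gel, and noncovalently bound nucleotide comes off in SDS. Some label may land on Clb5 or Cdc28, but both are far smaller than Yta7. A band at Yta7's size that responds to mutations in Yta7 is therefore covalently labelled Yta7.

Which kinase put it there? We could have carried a passenger through purification. To explain our result, though, it would need to supply most of the signal and depend on the same seven CDK consensus sites. On the Yta7 side, it would have to survive hundreds of column volumes of washing and anion exchange, starting from G1 cells in which Clb–Cdc28 activity is low. On the kinase side, a trace contaminant would have to outperform purified Clb5–Cdc28 on its preferred motifs. Neither is likely. A lane without S-CDK is a cheap way to document the first point, and we would expect it to be nearly blank.

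Now we follow the missing 90%. Mutations could reduce labelling indirectly by altering folding or docking, but removing the acceptor residues is much the simpler explanation, given matched full-length protein on the stained gel. The remaining tenth probably sits at minor sites. Because we removed all seven together, we cannot say that each is used, and band intensity alone does not tell us what fraction of Yta7 is modified.

We can write: “Purified S-CDK (Clb5–Cdc28) phosphorylates Yta7 in vitro, and mutation of seven CDK consensus sites reduces phosphorylation by about 90%.” That supports Yta7 being a direct in vitro substrate, with the main acceptor sites among those seven. Phosphorylation in cells and its effect on Yta7 activity are separate claims.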